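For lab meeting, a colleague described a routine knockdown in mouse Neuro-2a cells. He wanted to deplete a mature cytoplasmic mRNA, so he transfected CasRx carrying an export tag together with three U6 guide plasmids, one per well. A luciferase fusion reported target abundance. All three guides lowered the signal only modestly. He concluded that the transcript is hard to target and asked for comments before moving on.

A knockdown reading reflects how much guide-loaded CasRx encounters the message. Here the protein was sent to the cytoplasm, while U6 leaves most guide in the nucleus. The modest effect therefore says little about the transcript itself.

My main recommendation is to move the same spacers into a U1 cassette, whose products are capped and exported. Follow about 400 bp of human U1 promoter with an initiating adenosine, the direct repeat and a 23-nucleotide spacer. Close with the native downstream region of about ten nucleotides and the 3′ box. Discard all of the snRNA body, including stem-loop 4 and the Sm site, to avoid nuclear re-import.

He should also use CasRx with no localisation tag, which tends to outperform the export-tagged form.

This design is established only in transiently transfected human lines. For mouse cells, he should test both promoters with the same protein and spacers, each with a non-targeting control. Any RNA FISH should include CasRx, since unbound U1 guides appear unstable.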